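Every molecule of lysine hydrochloride brings a chloride with it. That added salt is probably why, when you use it to mop up the fixative glutaraldehyde, a huge dose forms the coloured product more slowly than a moderate one.

Or take polymer microspheres, made from droplets of solvent in water. Too little solvent mixture gives tiny pores, and so does too much, possibly because large pores need an intermediate hardening time. Both processes do best partway along the dial. Keep them in mind as we turn to surgery.

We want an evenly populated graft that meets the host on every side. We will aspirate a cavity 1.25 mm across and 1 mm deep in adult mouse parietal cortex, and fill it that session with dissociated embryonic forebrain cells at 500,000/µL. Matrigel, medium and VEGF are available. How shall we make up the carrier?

Here is another dial that invites a high setting. Matrigel takes the place of lysine or solvent, and we must judge it by the tissue we get. Follow the general advice of at least 3–4 mg/mL protein, and you will mix 1:2 or richer. Yet 1:2 and even 1:3 can yield irregular grafts with gaps, perhaps because cells spread less readily through stiffer gel.

So take one part Matrigel to four parts cold medium, about 2 mg/mL. We know from practice, rather than from our analogies, that this sets and retains the cells. Fill the cavity once bleeding stops, and leave it 10–30 minutes before sealing. Because success varies from lab to lab, bracket your mix with 1:3 and 1:5, and inspect size, evenness and borders a fortnight later.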